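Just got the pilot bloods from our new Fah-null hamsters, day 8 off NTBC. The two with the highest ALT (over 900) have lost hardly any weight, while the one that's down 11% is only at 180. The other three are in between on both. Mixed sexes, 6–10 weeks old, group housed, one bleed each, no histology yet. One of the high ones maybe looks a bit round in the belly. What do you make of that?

My best guess is that the high-ALT animals have substantial liver injury and that ascites or an enlarged liver is hiding lost body mass, especially in the round one. Six single bleeds cannot establish an inverse relationship, but I would stop relying on weight alone as your endpoint.

- Fluid or liver enlargement would show as a full belly with wasting over the spine and hips. Ultrasound is the quickest way to distinguish these from gut distension or pregnancy, if the sexes have mixed.
- ALT and weight may simply reflect different things, as they can in Fah-deficient rats. ALT measures current leakage, so the animal at 180 could be past its peak, or dehydrated from the renal tubular injury that Fah deficiency causes. Check urea, creatinine and urine glucose.
- Age and housing could explain some of the spread. A six-week-old should be gaining, so flat weight is already abnormal, while a bullied animal may lose weight regardless. Look for bite wounds and full cheek pouches, and separate any that fight.
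- Haemolysis or a difficult bleed can raise ALT, though it is unlikely to explain 900.

Have the vet see the round animal and the one down 11% today, and examine the other high one too. I would restart NTBC in all three, with softened food and fluids if dehydrated. Marked lethargy, a tense abdomen, laboured breathing or bleeding warrants euthanasia. Check for diarrhoea as well, since enteritis moves quickly in young hamsters.

Run bilirubin, albumin and the kidney markers on any leftover plasma. If the picture remains unclear, necropsy is the most direct answer, so record free fluid and liver weight and fix liver and kidney from any animal you cull.

For the next round, take baseline, day 4 and day 8 samples within your blood volume limits, narrow the age range and include littermates kept on NTBC. Score body condition, belly shape and activity daily, and let any of these trigger rescue. If the mismatch holds, waiting for weight loss risks rescuing too late, so restore full NTBC on a fixed day even in animals that look well. Consider a reduced dose in place of withdrawal, still with a time limit. Hamsters will need their own dose and timing, set in small groups from enzymes and histology.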